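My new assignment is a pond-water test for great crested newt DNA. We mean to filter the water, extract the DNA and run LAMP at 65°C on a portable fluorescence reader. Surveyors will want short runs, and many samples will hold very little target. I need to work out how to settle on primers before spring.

Each curve comes from DNA accumulating as strands fold back and prime further copying, with F1c and B1c forming the stems. The dye also reports products made without any target. Both speed and background depend on stem length, and going below the customary 20-22 nt often improves one or the other. That's known for one gene with plentiful plasmid and added guanidine. What it does to detection limits remains open, so I must measure that for newts.

I'll clip both stems at their 5′ ends to 18, 16, 14 and 12 nt, then find the fastest pair whose four blanks all stay quiet for 90 minutes. That pair and the full-length pair each get three strong positives, eight negatives and eight replicates at the lowest input the full-length pair usually catches. I'll check the weak samples on a gel, expecting ladders from real product and usually smears from false product.

A quicker or cleaner pair that detects as often goes on to 20 negatives and replicated dilutions in pond extract. Failing that, I'll keep the original if it's good enough, or pick another site.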